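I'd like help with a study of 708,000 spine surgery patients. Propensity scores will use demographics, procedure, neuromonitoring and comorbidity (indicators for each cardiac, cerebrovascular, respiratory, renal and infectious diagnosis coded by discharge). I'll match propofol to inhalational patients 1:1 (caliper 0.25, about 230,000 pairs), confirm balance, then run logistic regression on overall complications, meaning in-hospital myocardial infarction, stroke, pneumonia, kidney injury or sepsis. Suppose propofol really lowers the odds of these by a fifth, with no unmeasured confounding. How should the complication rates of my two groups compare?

The timing of your comorbidity indicators decides this. Diagnoses coded by discharge include those that arose after surgery, so a postoperative infarction counts as a cardiac diagnosis, a stroke as cerebrovascular, pneumonia as respiratory, kidney injury as renal and sepsis as infectious. Every component of your outcome is therefore in the propensity model.

If propofol prevents these events, their codes will predict inhalational anaesthesia, and matching will select groups with equal frequencies of them. Your balance check would then be confirming that the benefit had been erased. Leaving about 35% of patients unmatched is no problem in itself, since 230,000 pairs give ample precision for the matched population.

Build the score only from information known before anaesthesia, using present-on-admission flags, earlier admissions or clearly chronic conditions. That should recover an odds ratio near 0.8.

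As planned, though, your two groups will have nearly identical complication rates, with an odds ratio close to 1.0, despite propofol's real benefit.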